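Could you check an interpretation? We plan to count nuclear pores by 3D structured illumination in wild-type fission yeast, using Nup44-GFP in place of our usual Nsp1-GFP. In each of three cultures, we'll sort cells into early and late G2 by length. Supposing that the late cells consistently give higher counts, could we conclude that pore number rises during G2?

A change of label is worth pausing over, since it can move a count while the specimen stays the same. Nucleoporin markers do this in fission yeast, even equally bright partners, and we don't know why. Setting new late counts against old early ones could thus invent or hide an increase.

But your early and late cells share a marker and a culture, and you are claiming only a trend. That is where this method works well: the interphase rise agrees across markers better than absolute numbers do. Your Nsp1 values never enter the argument.

So yes, you could. Keep the detection settings fixed, divide the late counts by each culture's early mean, and report the rise across the three cultures.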